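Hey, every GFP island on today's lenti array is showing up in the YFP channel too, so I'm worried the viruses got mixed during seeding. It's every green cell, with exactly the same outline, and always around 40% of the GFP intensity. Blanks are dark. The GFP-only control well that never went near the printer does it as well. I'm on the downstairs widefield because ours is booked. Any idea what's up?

That's almost certainly GFP bleeding through into the YFP channel, and nothing here suggests your viruses mixed. The GFP-only well settles it, since it has no YFP and never saw the printer. Mixing would also give ratios that vary from cell to cell, whereas identical outlines at a steady 40% mean you're seeing one fluorophore twice. The two spectra overlap heavily, and the downstairs filters probably just pass more GFP than yours do.

Check which cube is fitted and what the software preset actually selects. For YFP, excitation around 510 to 515 nm with emission around 530 to 560 nm will reduce the GFP contribution, though it won't eliminate it. Changing the exposure only changes the apparent percentage, without separating them any better. If the array contains only GFP, you can ignore that channel and carry on.

If you do have YFP islands, today's images should be usable provided they aren't saturated. Before you leave that microscope, image GFP-only, YFP-only and untransduced cells in both channels with exactly the same settings as the array. Subtract background, measure the YFP to GFP ratio in the GFP-only cells, and subtract that fraction of the GFP image from the YFP image. Your GFP control should then sit around zero. YFP usually shows up in the GFP channel too, so for quantitative work use both single-colour controls for linear unmixing, which you can do in Fiji.

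For a quick check on identity, plot each cell's YFP intensity against its GFP intensity. Pure GFP and pure YFP cells should fall along two separate lines, with any cells expressing both in between. The correction is specific to the microscope and settings, so measure it again when you're back on yours.

If the two won't separate well enough, use a confocal with 514 nm excitation and spectral detection, or pair GFP with mCherry on future arrays.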